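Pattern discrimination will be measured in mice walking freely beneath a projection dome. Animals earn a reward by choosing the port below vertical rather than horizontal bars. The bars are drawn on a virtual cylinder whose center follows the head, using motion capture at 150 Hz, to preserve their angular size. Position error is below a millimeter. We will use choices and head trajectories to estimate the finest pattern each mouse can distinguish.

Head movements in these records both cause and respond to display changes. Rapid recentering can make bars loom, provoking a dart that shifts them again. We will therefore slow recentering beyond what tracker noise requires, initially averaging 100 positions, about 0.7 seconds. Support for that duration is anecdotal, so we will log head and center positions in live pilot sessions and lengthen it until repeated shift-and-dart episodes vanish. We will then hold it constant for all animals and check the size error at each choice, roughly head-to-center offset divided by distance to the dome.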